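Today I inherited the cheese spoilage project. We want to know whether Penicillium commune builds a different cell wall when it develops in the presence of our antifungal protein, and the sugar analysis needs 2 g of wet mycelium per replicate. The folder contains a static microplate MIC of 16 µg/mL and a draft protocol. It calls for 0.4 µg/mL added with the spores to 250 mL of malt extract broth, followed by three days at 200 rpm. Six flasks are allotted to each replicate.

The draft dose is MIC/40, which sounds gentle, but that MIC belongs to still wells. In strongly shaken flasks, an antifungal protein present from inoculation can prevent all growth at about a sixtieth of its plate MIC. Even half of that can cost some 95% of the harvest. Richer broth and more spores are no assurance, and six empty flasks would give me no more than one.

The evidence for this is thin, it concerns another species, and the cause is unknown. I cannot borrow a conversion factor, but I can search widely enough to find our own dose.

Could I grow the mycelium first and treat it for a few hours? That would suit an acute response. Our question concerns walls built during exposure, so the protein has to be there from the beginning.

My first job is therefore a pilot with the real flasks, volume, broth, spore density, shaking and three-day harvest. I will make seven twofold doses from 1 µg/mL down to about 0.016 µg/mL, covering MIC/16 to roughly MIC/1,000, and include an untreated flask. The low end matters most, since stopping at MIC/100 might leave me with almost nothing to weigh. If every treated flask is empty I will go lower, and if all grow normally I will go higher.

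Next I will filter, blot and weigh each harvest the same way, repeat the promising doses, and choose one that inhibits consistently while leaving usable material. I must not round that dose upward, because a doubling could erase the harvest.

Only then can I count flasks, by dividing 2 g by the treated yield and rounding up. If a flask gave 0.15 g, I would need fourteen per replicate.

In the main run I will compare the treated-to-control mass ratio with the pilot's. If inhibition is severe, I will note that wall differences could partly reflect delayed development.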